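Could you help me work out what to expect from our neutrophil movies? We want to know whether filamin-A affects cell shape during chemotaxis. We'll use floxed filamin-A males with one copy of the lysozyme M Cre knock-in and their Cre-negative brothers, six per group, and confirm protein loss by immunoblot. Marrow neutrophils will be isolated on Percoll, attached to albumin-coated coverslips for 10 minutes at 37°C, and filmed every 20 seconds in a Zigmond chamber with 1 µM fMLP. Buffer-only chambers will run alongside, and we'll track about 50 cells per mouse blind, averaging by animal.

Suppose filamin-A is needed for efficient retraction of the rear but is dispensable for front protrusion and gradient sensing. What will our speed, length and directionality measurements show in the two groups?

Expect the filamin-A-deficient neutrophils to be slower and longer than their brothers' cells, with about the same directionality towards fMLP. In buffer alone, both groups should move little and show no preferred direction.

The front will still extend up the gradient, but the rear will release late. That stretches the cell, leaves a trailing tail and holds back the cell body, sometimes with a lurch when the tail lets go. Because sensing is intact, the angle of travel relative to the gradient should be similar, although net distance covered will fall along with speed.

Only the knockouts carry Cre, so could the allele itself produce this? It would have to impair rear retraction appreciably. One copy leaves a working lysozyme M gene, lysozyme has no established role in retraction, and heterozygous neutrophils generally migrate normally. It is an implausible source of long, dragging tails.

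With protein loss confirmed by immunoblot, you can read that pattern across the animal means as a retraction defect caused by loss of filamin-A.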